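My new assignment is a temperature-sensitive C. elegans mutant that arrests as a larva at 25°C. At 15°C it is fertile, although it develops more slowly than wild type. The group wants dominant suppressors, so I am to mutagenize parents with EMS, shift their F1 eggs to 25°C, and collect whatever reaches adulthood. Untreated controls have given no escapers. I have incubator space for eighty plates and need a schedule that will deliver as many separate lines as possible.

Since I am choosing F1s by phenotype, my biggest decision is the age of the parents. Habit says late L4 or young adult. But an ethylated guanine may not mispair until several replications later, by which time it could be inside an F1 embryo. That worm might escape arrest and still have no suppressor in its germline. Treating at L2 gives mutations time to become fixed while the parent's germ cells divide.

1. I will bleach adults, hatch the eggs overnight without food, and feed the arrested L1s together, which keeps older animals out.
2. The usual L2 window of 16–24 hours after feeding is for wild type at 20°C. I need a pilot plate at 15°C, where a pause in pumping and movement will mark the first molt.
3. I will give EMS after that molt, when the worms are about a third of adult length. L1 to L3 is acceptable. A pale vulval crescent means I have overshot to L4.
4. I will divide the parents among many plates and shift eggs throughout the brood, tracking their source. Broods may be somewhat smaller, but sibling jackpots should usually be only a few animals.
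5. I will single several survivors per source plate to allow for sterility, counting only one line as independent.
6. I will test every candidate's F2 at 25°C. About three-quarters should grow from a heterozygote, and all from an occasional homozygote. None suggests a mosaic.
7. I will divide candidates with suppressed F2 by fertile candidates. If this fraction is low, I will treat earlier.

The case against adults is clear, but the L4 penalty is less certain, and L2 may be no better than its neighbors. If I try a second stage, I will judge it by independent heritable lines per treated parent, since raw survivor counts include worms that transmit nothing.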